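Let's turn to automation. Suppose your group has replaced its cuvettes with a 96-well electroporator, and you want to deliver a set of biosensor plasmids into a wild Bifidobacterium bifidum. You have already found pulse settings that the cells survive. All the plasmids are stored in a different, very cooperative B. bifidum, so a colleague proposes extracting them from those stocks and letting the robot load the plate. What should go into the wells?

Load plasmid purified from dam⁻ dcm⁻ E. coli. Whatever machine delivers the DNA, the same restriction enzymes are waiting inside. You might expect a fellow B. bifidum to lend some protection, but its methylation can miss the sites that matter and leave you worse off than unmethylated DNA would. We don't know how often that happens. So reserve Bifidobacterium donors for when they come from your recipient with methylation intact, or are shown to be compatible. To check yours, run equal amounts of both preps in triplicate wells of the wild strain, and keep the donor only if it wins.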